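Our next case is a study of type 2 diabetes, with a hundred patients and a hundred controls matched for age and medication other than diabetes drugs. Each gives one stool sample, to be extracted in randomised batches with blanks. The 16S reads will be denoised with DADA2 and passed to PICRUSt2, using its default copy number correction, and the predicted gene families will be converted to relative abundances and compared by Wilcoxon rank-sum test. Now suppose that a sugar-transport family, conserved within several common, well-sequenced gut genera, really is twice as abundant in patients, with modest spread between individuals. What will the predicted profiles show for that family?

I start with what PICRUSt2 calculates. It places each sequence variant on a reference tree, infers its gene content, divides its reads by the predicted 16S copy number and sums the contributions. It struggles when a gene varies between strains with the same 16S sequence, or when its carriers have no sequenced relatives. Here the family is conserved within common, well-sequenced genera, so doubling it means having more of organisms that 16S sequencing can see and whose gene content is predictable.

Could errors in copy number correction or amplification erase that difference? They act roughly as a fixed multiplier for each taxon in both groups, so they distort the family's level much more than its ratio between groups. To hide a doubling, the increase would have to fall mainly in badly undercounted carriers, or be swamped by false assignments to other taxa. Neither is likely with several well-characterised genera contributing.

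I also wonder about conversion to relative abundance. If the carriers expand, they contribute to the denominator too, and a doubling per gram of stool need not be a doubling in share. But predicted gene content per genome would have to nearly double to cancel a twofold rise in the fraction of cells carrying the family, which is implausible for gut communities. A large difference in total bacterial load would matter for a claim per gram, but nothing here suggests one.

I therefore expect the predicted family to be clearly higher in patients, by around twofold or somewhat less. With a hundred people per group and modest spread, the Wilcoxon test should detect it comfortably, even after correction across families. I would report it as greater predicted gene abundance in treated patients, since diabetes drugs such as metformin could be the cause of a perfectly real difference.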